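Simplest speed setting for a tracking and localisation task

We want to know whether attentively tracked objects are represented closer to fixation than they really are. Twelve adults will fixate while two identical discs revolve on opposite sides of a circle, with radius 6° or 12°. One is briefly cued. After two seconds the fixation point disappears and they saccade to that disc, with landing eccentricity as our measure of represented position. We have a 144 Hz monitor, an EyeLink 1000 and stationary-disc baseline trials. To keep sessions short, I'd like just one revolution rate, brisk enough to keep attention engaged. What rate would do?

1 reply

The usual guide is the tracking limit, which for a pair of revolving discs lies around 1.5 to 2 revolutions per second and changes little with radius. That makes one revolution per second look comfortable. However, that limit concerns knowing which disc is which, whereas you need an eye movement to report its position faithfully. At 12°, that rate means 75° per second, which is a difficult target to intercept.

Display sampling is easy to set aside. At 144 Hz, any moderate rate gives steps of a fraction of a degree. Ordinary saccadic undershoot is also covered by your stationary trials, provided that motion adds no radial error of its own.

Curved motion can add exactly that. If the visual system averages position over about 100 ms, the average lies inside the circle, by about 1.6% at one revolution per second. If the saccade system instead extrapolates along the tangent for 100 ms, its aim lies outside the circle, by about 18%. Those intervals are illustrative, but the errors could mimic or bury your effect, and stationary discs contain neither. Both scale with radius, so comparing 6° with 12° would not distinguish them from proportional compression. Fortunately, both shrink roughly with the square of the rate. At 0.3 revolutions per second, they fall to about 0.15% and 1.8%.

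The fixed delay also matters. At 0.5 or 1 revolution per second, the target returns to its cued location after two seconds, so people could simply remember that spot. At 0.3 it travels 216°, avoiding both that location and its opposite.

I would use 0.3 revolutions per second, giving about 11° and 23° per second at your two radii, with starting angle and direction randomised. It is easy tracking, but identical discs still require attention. Would an inward shift then have to be perceptual? Those percentages describe only the aim point, and assume that the eye reaches it as well as it reaches a stationary disc. Geometry cannot tell us whether it does. What is known comes from others' rather limited work with revolving targets: saccades tend to fall short well below the tracking limit, apparently according to linear speed. Near 20° per second they cover roughly 85% of the radius, against 95% at rest, and the cause is uncertain.

So treat 0.3 as a ceiling set by your 12° circle, and expect that undershoot could imitate your effect even there. Add a short block in which people keep fixating and judge the disc's eccentricity, and claim an inward representation only if those judgements shift too.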